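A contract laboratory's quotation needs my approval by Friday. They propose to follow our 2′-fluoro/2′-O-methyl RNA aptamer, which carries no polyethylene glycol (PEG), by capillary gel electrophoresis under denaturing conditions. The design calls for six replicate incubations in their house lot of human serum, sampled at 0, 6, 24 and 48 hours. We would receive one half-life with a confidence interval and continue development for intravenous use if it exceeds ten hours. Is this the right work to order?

All six replicates come from one serum lot. The confidence interval will describe repeatability in that lot, while half-lives for our chemistry differ more than tenfold between mild and reactive human sera. Nucleases do their cutting in the incubation tube, so a capillary readout inherits the same dependence as a slab gel. Our ten-hour rule could go either way on the contractor's choice of bottle.

I'd rather spend the replicates on different sera, so this is what I'll request.

1. They should use the house lot plus at least three separate human sera, with identical handling and no heat inactivation. I want the sample histories, as differences may stem from donors, processing, storage or contamination.
2. They should run the non-PEGylated oligonucleotide of pegaptanib in every serum. It resembles our molecule and will show whether fast decay is ours alone. The drug is injected into the eye, so beating it won't qualify us for intravenous use.
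3. They should incubate each molecule in duplicate at 37 °C and stop samples at 0 and 15 minutes and at 1, 4 and 24 hours. In reactive serum, nearly everything can be gone before their proposed 6-hour sample.
4. They should resolve the full-length peak from shortened products and report its area relative to time zero, corrected for recovery and injection with an internal standard.
5. They should estimate a half-life for each molecule in each serum, writing "greater than 24 hours" where most remains.

If the values agree, the house lot will do for routine orders. If they differ severalfold, a continuing panel, reported serum by serum, may serve us better, and I'll look at whether our standing against the reference holds throughout. Before funding a redesign over one harsh sample, I'd ask for a repeat in freshly collected sera, including that donor's if available. Time in circulation needs its own in vivo measurement, because clearance contributes too.

I'm returning the quotation unsigned with these changes.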